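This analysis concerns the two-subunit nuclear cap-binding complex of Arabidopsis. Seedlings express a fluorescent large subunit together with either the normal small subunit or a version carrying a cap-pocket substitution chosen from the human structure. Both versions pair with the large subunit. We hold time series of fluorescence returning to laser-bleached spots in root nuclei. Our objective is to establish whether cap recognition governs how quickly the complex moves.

Two criteria will precede any interpretation of the curves. First, replicate pull-downs must show wild-type amounts of endogenous partners, including SERRATE and RNA polymerase II, per recovered complex. Correctly paired subunits can still lose a slow partner, producing faster recovery that would be wrongly credited to cap recognition. Second, our own construct must fail both a direct cap-binding assay and a cap-dependent functional assay that wild type passes. Pocket substitutions can leave activity intact, making normal mobility uninformative. If either criterion is unmet, we will report the comparison as inconclusive and test another substitution.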